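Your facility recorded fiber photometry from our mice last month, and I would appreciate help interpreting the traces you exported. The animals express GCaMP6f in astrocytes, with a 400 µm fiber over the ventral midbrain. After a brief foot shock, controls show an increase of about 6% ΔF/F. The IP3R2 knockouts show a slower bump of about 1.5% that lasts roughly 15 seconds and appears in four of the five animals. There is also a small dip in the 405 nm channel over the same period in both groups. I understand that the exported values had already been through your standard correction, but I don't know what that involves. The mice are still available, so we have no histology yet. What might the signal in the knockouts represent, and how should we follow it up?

The knockout bump could be a real residual calcium response, but I would first suspect a contribution from blood flow or the correction itself. Foot shock changes local blood volume and oxygenation over about this timescale, affecting both wavelengths unequally.

The usual correction fits the 405 nm trace to the roughly 470 nm calcium trace and subtracts it, so a dip at 405 nm can become a positive bump. I can't confirm from the exported values alone that yours were processed this way, so that needs checking against the script. Calcium itself can also lower GCaMP fluorescence slightly at 405 nm, but a similar dip in both groups, despite very different responses, favors a hemodynamic origin.

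The second possibility is genuine IP3R2-independent calcium signaling. These knockouts retain some activity, particularly in astrocyte processes. In the ventral tegmental area, their somata may also respond to norepinephrine with a low, sustained rise, probably through other IP3 receptors. Foot shock releases norepinephrine, so this could fit your bump, though even wild-type slice responses there vary between labs and may not carry over to live animals. The third is GCaMP expression in neurons, which would respond regardless of genotype.

The quickest check needs no new recordings. Ask us for both raw channels and the processing settings, then plot each channel separately for every mouse, aligned to the shock and normalized to its own preshock baseline. If the bump appears only after correction, treat it as a likely artifact. If the raw 470 nm signal rises while 405 nm falls, calcium becomes more likely.

While the mice are available, repeat the session with video and interleaved sham trials to assess movement. The best additional control is a few mice expressing calcium-insensitive GFP in astrocytes, ideally including knockouts, recorded and processed identically. A similar bump there would indicate an artifact. Prazosin would be less decisive because it also affects blood vessels.

Then confirm genotypes, check fiber placement and stain for GFP, S100B and NeuN, including in the nonresponder. If doubt remains, slice imaging with 10 µM norepinephrine in TTX can show which cells respond. Confirm that control astrocytes respond first, then compare response size and shape between genotypes. For now, I would describe the response as strongly reduced, with a residual signal of undetermined origin.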